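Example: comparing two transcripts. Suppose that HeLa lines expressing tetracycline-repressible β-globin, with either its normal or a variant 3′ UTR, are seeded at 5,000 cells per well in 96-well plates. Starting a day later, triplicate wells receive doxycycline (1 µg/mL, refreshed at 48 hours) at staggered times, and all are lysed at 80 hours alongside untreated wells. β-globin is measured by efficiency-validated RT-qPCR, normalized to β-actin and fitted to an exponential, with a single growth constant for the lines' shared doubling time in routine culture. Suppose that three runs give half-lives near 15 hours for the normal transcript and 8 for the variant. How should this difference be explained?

Once doxycycline stops transcription, the β-globin to β-actin ratio falls through both mRNA decay and dilution by growth, which is why the fit includes a growth constant.

Could longer doxycycline exposure slow growth and distort the curves? At 1 µg/mL, any effect on HeLa proliferation should be modest, and normalizing to β-actin removes differences in the amount of material harvested. What remains is a possible error in the dilution term, whether from the drug or from crowding late in the culture. The half-lives correspond to rate constants of about 0.046 and 0.087 per hour, a gap of 0.04. With a doubling time of roughly a day, the entire growth term is only about 0.03 per hour. Both lines also share the same schedule and growth rate, so an error would shift both constants together and leave the gap intact.

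The difference therefore reflects mRNA stability. The variant 3′ UTR makes the transcript decay roughly twice as fast, as would happen if it lost a stabilizing element or gained a destabilizing one.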